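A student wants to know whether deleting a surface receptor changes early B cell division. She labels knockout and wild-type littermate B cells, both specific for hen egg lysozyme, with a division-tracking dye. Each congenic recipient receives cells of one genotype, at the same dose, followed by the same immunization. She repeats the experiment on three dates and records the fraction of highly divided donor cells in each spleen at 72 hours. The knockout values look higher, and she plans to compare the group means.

**Question 1. When can wild-type cells be a misleading baseline in a transfer experiment?**

They can mislead when they share a host with knockout cells and compete for something scarce, such as T cell help. A stronger knockout may then slow its neighbors, so the gap partly reflects a wild-type loss. Such designs require comparing each population with its counterpart in parallel wild-type:wild-type mixes.

**Question 2. Could that have happened to her baseline?**

It could not, because each recipient received only one donor genotype. Her wild-type donor cells never shared an animal with knockout cells and could not lose help to them. Both groups faced the same kind of host, so her planned comparison is sound and needs no control mixes.

**Question 3. How should she analyze and report the data?**

She should subtract the wild-type mean from the knockout mean and calculate a confidence interval, with mice as replicates and experiment dates as blocks. An interval lying above zero supports the conclusion that knockout cells divide more under these conditions.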